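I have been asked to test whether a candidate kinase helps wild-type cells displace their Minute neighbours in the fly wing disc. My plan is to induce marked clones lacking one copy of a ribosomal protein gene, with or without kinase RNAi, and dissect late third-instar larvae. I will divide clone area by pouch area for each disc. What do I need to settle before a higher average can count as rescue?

I need to sex the larvae. Minute cells cover less of the pouch in males, so extra females in my RNAi group could imitate rescue. I'll take about 15 of each sex per genotype, sharing a vial and heat shock, and compare males with females. If, as seems likely, the gap reflects slower relative growth in males, area is a poor guide to killing. I'll therefore score border apoptosis separately. My first approach will be to compare RNAi with same-batch controls within each sex, and I'll claim improved coverage only from those comparisons.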